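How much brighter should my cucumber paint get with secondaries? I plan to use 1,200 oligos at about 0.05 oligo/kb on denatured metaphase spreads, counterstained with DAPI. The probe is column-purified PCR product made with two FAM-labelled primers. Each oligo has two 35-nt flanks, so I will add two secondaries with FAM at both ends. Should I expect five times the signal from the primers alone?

Best answer: Your arithmetic treats all the probe molecules as alike, but they are made as complementary pairs. Whenever both members of a pair bind a target, the signal is an average over the two, and a sequence-specific label that fits one does not fit the other.

Here one strand offers flanks A and B, while its mate offers their reverse complements. Both hybridize to the chromosome with their flanks exposed. That makes four distinct sites, of which you would fill two. The maximum number of dyes per strand is 1 + 2 × (flanks occupied), and you would average one occupied flank. Your ceiling is therefore threefold, and the real gain may be smaller. If you were expecting fivefold, you might blame a perfectly good batch of oligos.

To raise the ceiling to five, use both flank sequences and both reverse complements as secondaries. Yes, they can anneal in the tube. On cucumber metaphases, four nevertheless give a brighter paint than two, especially in oligo-poor regions, and do about as well as single-stranded probes covering both strands.

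Order all four as 33-mers with FAM at each end, dropping the 2 nt adjoining the genomic segment. Use about 1 µL of a 10 µM premix with 1 µL of probe in 18–20 µL of hybridization mix. Denature everything in one tube, hybridize overnight at 37°C, and wash as usual.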